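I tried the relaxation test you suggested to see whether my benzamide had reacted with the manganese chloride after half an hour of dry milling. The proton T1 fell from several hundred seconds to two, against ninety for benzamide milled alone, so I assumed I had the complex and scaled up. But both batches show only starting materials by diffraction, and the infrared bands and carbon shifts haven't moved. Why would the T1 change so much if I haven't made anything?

You most likely have an intimate physical mixture. Manganese(II) relaxes protons at nearby benzamide surfaces, and spin diffusion carries that effect through the small milled crystals without any coordination. The T1 test therefore can't establish a reaction, and I'm sorry for pointing you to it for that. Trust the diffraction, infrared and carbon shifts.

Your material is still usable. Remill 200 mg with about 40 microlitres of ethanol or acetonitrile for 30 to 60 minutes at 25 to 30 Hz. If you used anhydrous chloride, try the tetrahydrate too. Failing that, dissolve the mixture in hot ethanol and let it evaporate slowly.

Before scaling up, look for new reflections and a shifted carbonyl band, usually to lower wavenumber. Carbon NMR is less useful here, because manganese-bound benzamide may be invisible.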